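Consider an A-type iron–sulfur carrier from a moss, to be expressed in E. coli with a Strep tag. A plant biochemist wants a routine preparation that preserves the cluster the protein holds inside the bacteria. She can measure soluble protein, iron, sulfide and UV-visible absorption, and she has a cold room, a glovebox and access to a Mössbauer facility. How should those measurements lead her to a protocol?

The natural first attempt is to purify in the glovebox and judge success by cluster yield. But consider what makes up that number:

Cluster recovered = moles of protein expressed × fraction recovered soluble × clusters per protein.

Excluding oxygen often protects the last factor, yet the middle one can collapse. His-tagged mouse ISCA1 can precipitate anaerobically while purifying loaded in air, and the moss carrier might do likewise. Even ISCA1's loading and transfer differ by laboratory, so she should measure both for her protein.

Splitting one pellet fixes the first factor. Purifying one half in air and the other anaerobically, with matched buffers, temperature and timing, then isolates the effect of atmosphere.

The product, however, says nothing about identity. Air can change a cluster's type or binding cysteines while leaving it bound. She must therefore compare UV-visible spectra before yields, adding Mössbauer spectra if needed.

Three rules follow. If only air works, she should confirm cluster type by whole-cell Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labeled cultures. If the spectra match, she should choose the larger recovery. If they differ, she should adopt the glovebox.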